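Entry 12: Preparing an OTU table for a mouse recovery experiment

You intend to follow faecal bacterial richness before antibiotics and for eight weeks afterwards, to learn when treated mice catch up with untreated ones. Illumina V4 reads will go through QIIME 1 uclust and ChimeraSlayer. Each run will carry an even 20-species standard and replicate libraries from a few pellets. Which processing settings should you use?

A rushed recovery curve can misstate richness in either direction. Uclust inflates faecal diversity despite mild filtering, and can leave a standard like yours with a hundred or more OTUs. The pellets are not necessarily inflated by the same factor. Meanwhile, a harsh rule such as requiring 0.25% in at least one sample makes richness steadier between runs, but can cut faecal richness in half and remove real members of the standard. How much of that faecal loss represents real bacteria remains unsettled.

Work through these steps in order.

1. Filter gently. One serviceable choice is to delete OTUs with one or two reads, followed by those below 0.005% of the total reads in the dataset.
2. Find each of the 20 species. Even input does not ensure plentiful reads, and Propionibacterium can almost disappear from V4 libraries.
3. If the standard remains several-fold too rich, inspect the extras for chimeras and contamination. Chimeras that escaped detection probably account for many.
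4. If you have that surplus, reprocess all libraries with UPARSE, a denoiser, or mothur with sequences of three or fewer reads dropped. This step matters most, since these usually leave no more than about a dozen spurious OTUs. Moving uclust between de novo and reference modes will not cure the excess. If extras remain after UPARSE, look for reads leaking from other libraries.
5. Fix the pipeline, mask treatment and day, and compare cutoffs on both sides of 0.005% in the standard and pellet replicates. Move down if you lose known members or recurring sequences, other than chimeras, contaminants and error variants of abundant sequences.
6. Unmask the samples. Check that the timing of recovery holds across cutoffs and that treatment differences remain after rarefying.

Draw the recovery curve from the gently filtered table, unless a stricter setting removes mainly sporadic sequences from the pellets and leaves your conclusions intact.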